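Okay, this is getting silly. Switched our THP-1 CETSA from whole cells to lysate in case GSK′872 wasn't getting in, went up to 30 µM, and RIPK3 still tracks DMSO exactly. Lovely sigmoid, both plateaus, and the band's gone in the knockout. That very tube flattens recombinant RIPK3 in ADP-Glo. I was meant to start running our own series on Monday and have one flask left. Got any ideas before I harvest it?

Don't spend the flask chasing this shift. GSK′872 binds and inhibits purified RIPK3 but typically leaves the endogenous protein's melting curve unchanged, so it isn't a usable CETSA control. The reason is unknown, but your THP-1 result fits. You've largely excluded permeability, antibody and compound problems, so I wouldn't raise the dose.

On Monday, start ranking the series by ADP-Glo, with 1 µM GSK′872 defining complete inhibition. Confirm binding by SYPRO Orange thermal shift on recombinant human RIPK3 kinase domain, titrating threefold down from 30 µM, with 30 µM GSK′872 as the control.

If you also need engagement of endogenous RIPK3:

1. Reseed a quarter of the flask at about 300,000 cells/mL before harvesting, and freeze spare lysate in single-use aliquots.
2. Optionally, test once whether another ligand shifts RIPK3. Compare DMSO, a different chemotype such as GSK′840, and your two best compounds at 10 to 30 µM. Use duplicates at three temperatures from the midpoint down the curve.
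3. Include 20 µM GSK′481 or Nec-1s and probe for RIPK1. If that shifts, your workflow is sound. If it doesn't, check dosing and handling, allowing 30 minutes with compound before a three-minute heat step in detergent-free lysate.

If another compound reproducibly shifts RIPK3, make it your control, but don't reject members of your series for lacking a shift. If only RIPK1 moves, switch assays. Competition against a desthiobiotin-ATP probe uses your spare lysate and validated antibody, while NanoBRET measures occupancy in live cells but needs transfection and a suitable tracer.

Once the cells recover, follow with phospho-MLKL after TNF, Smac mimetic and zVAD, counterscreening against RIPK1 because inhibiting either kinase lowers that signal.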